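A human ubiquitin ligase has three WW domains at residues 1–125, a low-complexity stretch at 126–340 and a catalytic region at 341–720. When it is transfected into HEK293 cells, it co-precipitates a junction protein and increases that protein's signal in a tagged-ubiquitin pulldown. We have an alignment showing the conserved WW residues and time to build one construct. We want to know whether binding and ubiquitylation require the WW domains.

A variant's signal reflects the contacts it retains and any damage the alteration causes. Mutating conserved residues removes a contact but may leave a misfolded obstruction. Keeping only the catalytic region also removes possible linker contacts. Either can erase the signal even if the WW domains are dispensable.

It follows that you should delete just 1–125, keeping 126–720. Measure binding and ubiquitylation beside wild type, empty vector and inactive ligase. Retained activity at comparable expression shows dispensability under these conditions. Loss remains ambiguous, so check other boundaries and self-ubiquitylation.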